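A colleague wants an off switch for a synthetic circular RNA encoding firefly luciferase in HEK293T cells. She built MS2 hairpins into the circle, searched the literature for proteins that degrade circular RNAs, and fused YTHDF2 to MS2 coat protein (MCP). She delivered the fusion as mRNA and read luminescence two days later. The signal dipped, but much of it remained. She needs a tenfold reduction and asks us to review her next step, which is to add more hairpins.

She should change the effector before rebuilding the circle. Searching for circle-decay factors leaves out CNOT7 and DCP1A, which belong to the deadenylation and decapping machinery. Either can cut output from a synthetic circle by over 90% when tethered, although the circle has no tail or cap. YTHDF2 gives roughly 40% repression on plasmid-derived circles, so the comparison across formats is approximate.

Enzymatic function is a poor guide here. Catalytically inactive CNOT7 still represses, and the decapping enzyme DCP2 cannot be assumed to substitute for DCP1A.

She should deliver each MCP fusion as capped, tailed mRNA with her RNase R-treated target and a hairpin-free Renilla circle, at 6:1:1 and 100 ng total per well of a 96-well plate. At 48 hours, she should divide firefly/Renilla by the same ratio with Flag-MCP, expecting about 0.1 or less. The evidence comes from one reporter system, so she must confirm the effect, its dependence on hairpins and a steady raw Renilla signal. Any claim of degradation also needs junction-spanning RT-qPCR.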